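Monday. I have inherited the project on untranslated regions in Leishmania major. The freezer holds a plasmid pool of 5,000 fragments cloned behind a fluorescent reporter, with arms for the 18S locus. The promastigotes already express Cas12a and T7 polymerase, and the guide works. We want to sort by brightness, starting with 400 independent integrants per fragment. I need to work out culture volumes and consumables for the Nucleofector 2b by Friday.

Ordinarily I would repeat our small Tb-BSF transfections and trust Cas12a, but at a few thousand integrants each, or fewer, I would need hundreds. L. major tends to do particularly poorly in that buffer.

Cutting and delivery give separate gains, and I need both. In L. mexicana, the Lonza Basic Parasite Nucleofector kit adds roughly 20-fold and reaches about 1%. At 10⁸ cells per cuvette, that would mean two cuvettes for my two million integrants. The figure comes from one laboratory and another species, so I will pilot one cuvette before fixing the number.

I will harvest 20 mL at 5×10⁶/mL, wash in Tb-BSF and resuspend in 100 µL of kit reagent. Then I will add 10 µg each of linearized donor and crRNA template, heat-sterilized in 20 µL of water, and pulse once with X-001 in the kit cuvette. Recovery takes 20–50 mL, with donor selection after six hours.

Limiting dilution before growth gives efficiency as −ln(empty fraction) ÷ input cells per well. I will need 2×10⁶ ÷ (10⁸ × efficiency) cuvettes, plus spares.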